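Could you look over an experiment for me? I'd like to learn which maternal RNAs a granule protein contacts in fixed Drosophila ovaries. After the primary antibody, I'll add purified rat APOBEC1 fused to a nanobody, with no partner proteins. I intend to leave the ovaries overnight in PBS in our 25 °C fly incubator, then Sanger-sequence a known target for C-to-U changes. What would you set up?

Wash out the PBS and edit at 37 °C in about 20 mM NaCl. Cofactor-free rat APOBEC1 fusions can lose all Sanger-detectable editing at either 25 °C or 75 mM NaCl. That is known from one purified construct on one RNA, and labs' results vary, so it is a risk for your ovaries. In parallel, test your enzyme on RNA at 20, 75 and 150 mM warm, at 20 mM and 25 °C, and against a no-enzyme tube. Don't count on cold PBS stopping it completely. Stay with warm, low salt unless another condition proves workable.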